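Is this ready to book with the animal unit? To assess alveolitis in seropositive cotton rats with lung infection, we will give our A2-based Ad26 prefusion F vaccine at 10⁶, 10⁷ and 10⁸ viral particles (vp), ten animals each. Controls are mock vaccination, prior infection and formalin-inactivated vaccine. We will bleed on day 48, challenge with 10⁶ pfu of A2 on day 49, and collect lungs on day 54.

Before booking, ask where your cases will come from. You need protection to give way in subjects that have responded, yet the defence is strong and precisely fitted to the attack. If responding virtually ensures protection, enlarging the attack can leave you with no failures to examine.

That is how this vaccine behaves. Seropositive rats almost never grow A2 in their lungs, even at 10⁶ pfu, and that inoculum tends to increase background alveolitis. You would finish with a full set of slides and perhaps none from the animals that your question concerns.

Keep the schedule and controls, but rewrite the challenge and doses. Use RSV B Wash 18537 at 10⁵ pfu, and move most vaccinated animals down to 2×10⁵ to 6×10⁵ vp, because all three of your current doses cross-protect. Retain a protective-dose group, since enhanced pathology can occur without culturable virus. Book a pilot first, with two- to threefold steps, to find where about three quarters seroconvert. If 40% there are seropositive and infected, order about 50 plus a margin to obtain 20.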